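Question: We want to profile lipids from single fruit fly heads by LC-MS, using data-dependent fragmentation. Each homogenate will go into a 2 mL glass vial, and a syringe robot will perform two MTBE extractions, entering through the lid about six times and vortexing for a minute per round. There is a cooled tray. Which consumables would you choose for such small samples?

Best answer: Think about what the liquid will touch by the last round. A part that is inert only on its surface stops being inert when that surface is torn, and agitation delivers solvent to the tear.

With standard PTFE/silicone lids, your needle would split the film and MTBE would extract the silicone. The polysiloxanes released don't diminish because the sample is tiny. They can outcompete faint fly lipids for fragmentation scans, leaving real components unidentified. Pre-slit lids probably behave similarly, since their silicone is exposed from the start.

Choose discs made solely of PTFE. Polysiloxane peaks are typically over a hundred times smaller, though that doesn't promise any particular gain in identifications. Pair them with a conical needle that opens at the side. Blunt needles occasionally core the discs, and even conical ones can clog if they open at the bottom.

The holes won't close, which is workable if you add labeled standards beforehand, set the tray to 4°C and extract promptly. Verify the background with a fly-free vial that receives every puncture and both vortexing rounds.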